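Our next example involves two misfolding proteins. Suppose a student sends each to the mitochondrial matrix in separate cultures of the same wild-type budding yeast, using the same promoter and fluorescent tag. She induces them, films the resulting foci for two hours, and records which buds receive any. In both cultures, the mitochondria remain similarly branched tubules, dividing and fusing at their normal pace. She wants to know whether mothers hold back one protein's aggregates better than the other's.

The usual approach is to compare the fractions of buds that inherit an aggregate, and its weakness is that a change in mitochondrial shape can drive the answer. You meet that weakness when you delete DNM1. Fusion goes unopposed, nets form, and aggregates collect inside them, so a mother lacking fission can look surprisingly good at retention. For that experiment, you would need the tubular double mutant, dnm1Δ fzo1Δ.

Now look at our student's cells. Both cultures have normal tubules, with fission and fusion in balance. There are no nets to gather either protein, so she should make the straightforward comparison with the strains she has.

She scores around 150 to 300 cells for each reporter, using independent cultures, and calculates the proportion of buds receiving at least one focus. She reports the difference with its uncertainty. She also compares mothers that began with equal numbers of foci, because more foci offer more opportunities for escape. If one protein still reaches fewer buds, she can conclude that its aggregates are better retained under these conditions.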